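When a reference produces the effect I'm looking for, correcting against it takes away part of my answer. That links both things I read today. PIR3.5 is meant as an inactive stand-in for the kinase inhibitor IPA-3, yet in certain leukaemia lines it kills more cells. Subtracting it would make the inhibitor seem protective.

Fluorescent dextran is meant to spread passively through a worm embryo, yet it concentrates around the spindle once the nuclear envelope breaks down. A protein concentrating equally would seem unenriched beside it. Neither behaviour has been explained, so what these share is arithmetic.

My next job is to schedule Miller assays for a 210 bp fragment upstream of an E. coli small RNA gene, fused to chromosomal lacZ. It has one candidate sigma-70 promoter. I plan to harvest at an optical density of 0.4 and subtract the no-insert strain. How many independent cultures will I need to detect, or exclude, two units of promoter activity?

Any power calculation assumes that my reference is the right zero, as PIR3.5 and dextran are assumed to be. But an empty reporter can run at about 5 units while a fragment's background is nearer 2. Perhaps inserts reduce read-through or destabilise the transcript. That gap exceeds the effect I want to exclude, so more cultures could give me a narrow interval around zero for a promoter that works. The evidence is too thin for me simply to add 3 units back.

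Strain construction therefore goes first. I'll change the −11 adenine to thymine in an otherwise identical fragment, then pilot intact, mutant and no-insert strains together. I'll choose the culture number for intact minus mutant, whose standard error is the square root of the sum of their squared standard errors. Any no-insert-level result obtained before then gets recorded as "weak activity unresolved".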